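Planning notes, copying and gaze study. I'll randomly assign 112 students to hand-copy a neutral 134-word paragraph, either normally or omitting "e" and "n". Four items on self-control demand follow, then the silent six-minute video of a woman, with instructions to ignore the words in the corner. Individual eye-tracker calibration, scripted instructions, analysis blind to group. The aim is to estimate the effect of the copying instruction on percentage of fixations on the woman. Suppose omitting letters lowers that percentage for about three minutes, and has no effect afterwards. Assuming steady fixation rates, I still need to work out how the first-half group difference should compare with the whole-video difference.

The whole-video percentage is the average of the two half-video percentages, weighted by the number of fixations in each. Steady fixation rates make those weights equal. If the group difference is D in the first half and zero in the second, the whole-video difference is therefore D/2.

The copying task may do more than demand self-control, since omitting letters could also cause frustration or boredom. Mood might even account for the entire gaze effect. However, it would be a consequence of the randomised instruction, and so part of the effect being estimated. It would limit a claim about depletion specifically, but would change neither the estimate nor the arithmetic.

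The intervening steps are not necessarily inert either. The four questions may draw attention to effort, while calibration and instructions allow recovery. Both groups undergo these steps, and any influence on the size or duration of the effect is already contained in the supposed three-minute pattern. They would matter here only if the three minutes were counted from the end of copying instead of from video onset.

Finally, six minutes of viewing could produce tracker drift or dry eyes, reducing the number of usable late fixations. This would need to be substantial to matter. Even losing a tenth of second-half fixations would raise the first-half weight only to 0.53, giving a ratio of 1.9.

The first-half group difference should thus be about twice the whole-video difference in percentage points. For example, a six-point reduction over the first three minutes, followed by none, gives a three-point reduction overall. The standardised effect and t statistic need not double, because three-minute scores will usually be noisier than six-minute scores. The first-half window should be specified in advance if it is to be tested.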